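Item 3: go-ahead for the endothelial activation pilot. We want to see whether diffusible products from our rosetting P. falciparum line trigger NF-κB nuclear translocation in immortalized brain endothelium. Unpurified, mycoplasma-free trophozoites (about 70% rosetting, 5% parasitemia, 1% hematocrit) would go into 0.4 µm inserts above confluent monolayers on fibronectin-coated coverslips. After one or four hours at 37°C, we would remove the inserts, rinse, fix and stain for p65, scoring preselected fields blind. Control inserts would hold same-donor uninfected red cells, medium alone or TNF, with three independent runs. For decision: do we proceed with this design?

Nuclear p65 will tell you whether the endothelium is responding, around the time of fixation, to something that crossed the membrane. You want to read that as whether this parasite line's diffusible products can activate it. For that to hold, the products must be released during the incubation, reach the monolayer and meet cells able to respond.

The later steps are well covered. TNF in an insert shows that a protein can cross and that the cells and stain respond. Same-donor red cells account for ordinary red cell effects, the mycoplasma-free culture removes a common false stimulus, and blind scoring of preselected fields limits bias. Rosettes might obscure cells or resist rinsing in direct coculture, but the 0.4 µm membrane keeps them off the coverslip. Settled red cells may slow diffusion somewhat, although a thin layer at 1% hematocrit is unlikely to prevent it.

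Release is the step that nothing here establishes. Intact trophozoites shed some metabolites, proteins and vesicles, but much of the candidate inflammatory material, including histones, GPI anchors, heme and most HRP2, comes out when schizonts rupture. In a roughly 48-hour cycle, a trophozoite culture will mostly remain intact over one or four hours. With contact prevented, the endothelium may therefore see very little of what the line can release. Trophozoites could still give a positive result, but a negative one, even with perfect controls, could lead you to drop the idea without having delivered the likeliest stimulus. Simply extending the incubation overnight would add medium depletion and acidification, and could miss a transient p65 response.

Proceed with one amendment: include inserts of synchronized late schizonts at the same parasitemia and hematocrit, timed to rupture during the exposure. Smear their contents at the start and at removal, looking for fewer schizonts and new rings. If rupture occurred and p65 stayed cytoplasmic while TNF worked, record a negative at this dose and these times. If little rupture occurred, retime the culture and repeat that run before interpreting it.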